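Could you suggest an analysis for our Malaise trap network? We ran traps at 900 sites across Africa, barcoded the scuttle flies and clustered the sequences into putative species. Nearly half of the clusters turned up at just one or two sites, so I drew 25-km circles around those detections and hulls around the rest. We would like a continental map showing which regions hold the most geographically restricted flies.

A fly caught in one trap usually lives far beyond it. Your circle gives it about 1,960 km², so ordinary inverse-area scoring values it at roughly fifty times a species covering 100,000 km². You would largely be mapping your traps.

1. Score every cluster as **1/(A + c)**, with A its mapped area and c initially **60,000 km²**. That brings the fiftyfold advantage down to about 2.6. The constant has to dwarf the circles, because the unseen ranges often do.
2. Add the scores within equal-area cells and highlight the highest tenth.
3. Redraw with c at 0, 5,000, 15,000, 30,000 and 120,000 km². Keep the lowest setting that clears most isolated dots around traps while preserving compact centers known from independent surveys. Say which regions change.
4. Overlay smoothed record density, as heavily trapped regions can still score too high.

The suggested constant rests on visual judgment and has not been checked against true ranges. Step 3 will show whether your network needs less.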